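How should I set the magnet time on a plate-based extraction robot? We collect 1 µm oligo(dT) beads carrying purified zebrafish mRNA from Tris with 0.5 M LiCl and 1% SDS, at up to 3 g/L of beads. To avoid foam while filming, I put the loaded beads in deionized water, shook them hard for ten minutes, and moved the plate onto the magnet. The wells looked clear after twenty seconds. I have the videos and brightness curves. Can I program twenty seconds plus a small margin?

Clearing time depends on the size of whatever is moving, and RNA-loaded oligo(dT) beads in water may be moving as clumps. Expect roughly 3–6 µm within minutes, with larger sizes at higher concentrations, even under vigorous mixing. In your SDS binding buffer they should stay around 1.1 µm and collect more slowly. Salt screening alone would suggest the reverse, so water looks like a safer test than it is.

Set the time this way:

1. Prepare loaded beads in the real binding buffer, beginning at 3 g/L, where any clumping will be fastest.
2. Calibrate a sonication probe by warming a known volume of water. Power per volume is P/V = ρ·cp·ΔT/Δt, where ρ is density, cp is specific heat capacity and ΔT/Δt is the heating rate. About 0.7 °C per minute corresponds to 50 kW/m³.
3. Sonicate before each run, especially after storage. One minute at about 50 kW/m³ is a starting point for 0.4 L. Verify dispersion if you use a different volume.
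4. Measure size straight away and at five-minute intervals during mixing, using the same buffer for any dilution. Look under a microscope to confirm that the beads are single.
5. Film the collection again and keep sizing the suspension you dispense. Clumping reduces cloudiness even when no beads have been removed, so brightness can mislead you. Sonicate again if size rises.
6. Choose the time that gives your required recovery of single beads, then add your margin.
7. Check binding capacity and RNA integrity. Mild sonication should preserve capacity, but its effect on bound RNA is not established.
8. Time real lysates, washes and elution separately. Dilute buffers may act more like water.

RNA probably links the beads and SDS probably protects them, but that explanation is inferred and the sizes may differ for your beads. If the cause matters, include unloaded oligo(dT) beads and detergent-free buffer. Plain carboxyl beads stay single in water, so they would hide the effect.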